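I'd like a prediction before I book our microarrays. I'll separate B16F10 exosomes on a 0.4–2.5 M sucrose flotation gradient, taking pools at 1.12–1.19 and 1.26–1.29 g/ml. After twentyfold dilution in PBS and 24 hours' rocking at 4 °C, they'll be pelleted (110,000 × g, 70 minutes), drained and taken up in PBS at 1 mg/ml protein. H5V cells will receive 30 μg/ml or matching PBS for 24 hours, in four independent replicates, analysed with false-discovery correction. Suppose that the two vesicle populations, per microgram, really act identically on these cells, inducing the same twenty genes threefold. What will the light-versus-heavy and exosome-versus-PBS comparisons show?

Let's follow what reaches the cells besides vesicles. The heavy pool starts at roughly 2 M sucrose and the light at roughly 1 M, while our PBS control has none, so carryover could affect both comparisons. Twentyfold dilution brings the heavy pool to about 100 mM. Even if leftover liquid makes up a tenth of the resuspended pellet, we have 10 mM, and dosing dilutes that another 33-fold, to roughly 0.3 mM. We would generally need tens of millimolar for an osmotic transcriptional response, so we have about a hundredfold margin. The long soak also gives any trapped sucrose time to escape.

Could culture-medium proteins come along and distort our protein-based dose? They would favour the dense end of the gradient, but free proteins pellet poorly in 70 minutes and are largely discarded with the supernatant. They are unlikely to displace enough vesicle protein to matter against a threefold response.

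So we should expect light versus heavy to show no significant genes, apart from an occasional false positive. Each pool versus PBS should show essentially the same twenty genes, up about threefold, although a weakly expressed one might miss the cutoff in either list. You can book the arrays as planned.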